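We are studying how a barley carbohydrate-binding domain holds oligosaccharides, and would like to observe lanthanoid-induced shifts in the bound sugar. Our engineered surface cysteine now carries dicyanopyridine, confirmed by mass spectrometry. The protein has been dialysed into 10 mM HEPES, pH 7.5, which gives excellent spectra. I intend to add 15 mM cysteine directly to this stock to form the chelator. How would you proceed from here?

Your dialysis buffer contains no NaCl, and this unusually sluggish condensation needs both salt and plenty of cysteine. At 15 mM, expect little reaction overnight, or roughly one converted nitrile if you merely add salt. Instead, combine 50 µM domain with 300 mM NaCl, 0.5 M cysteine, 10 mM TCEP and 50 mM Tris-HCl, all final, at pH 7.5. Allow 30 minutes at 25 °C. The strength of the salt effect is uncertain for your domain, so confirm a further 208 Da, representing both additions, before returning to HEPES.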